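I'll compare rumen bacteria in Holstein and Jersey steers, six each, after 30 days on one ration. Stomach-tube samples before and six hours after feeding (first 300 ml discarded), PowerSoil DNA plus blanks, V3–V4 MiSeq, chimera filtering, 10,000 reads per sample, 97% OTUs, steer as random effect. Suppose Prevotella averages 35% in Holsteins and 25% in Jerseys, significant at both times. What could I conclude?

The stomach tube can introduce saliva and favours fluid over fibre-bound material. Discarding 300 ml removes most saliva, and the remainder mainly dilutes a very dense community without changing its proportions. Fluid tends to be richer in Prevotella than solids are, but creating a ten-point gap would require substantially different sample consistency between breeds at both times, which is unlikely with one procedure.

PowerSoil reagents can contribute DNA, but negligibly against rumen biomass, and the blanks check this. Bead beating and primers favour some taxa, shifting the percentages similarly in both breeds.

Limiting samples to 10,000 reads misses rare organisms. For a genus near 30%, however, counting error is roughly half a percentage point per sample, about a twentieth of the difference. Chimera filtering and 97% clustering should likewise have little effect on a comparison of genus totals.

The supported conclusion is that, on this ration, these Holsteins have a higher relative abundance of Prevotella in tube-sampled rumen contents than the Jerseys, by about ten percentage points or 1.4-fold, with the difference present both before and six hours after feeding. This is a breed-associated difference in the share of 16S reads. It does not by itself establish greater absolute numbers, altered fermentation or a genetic cause.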